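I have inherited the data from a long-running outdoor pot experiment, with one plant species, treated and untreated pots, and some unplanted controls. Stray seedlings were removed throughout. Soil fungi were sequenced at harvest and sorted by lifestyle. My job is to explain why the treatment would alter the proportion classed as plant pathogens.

Before reaching for plant defences, I need to know whose pathogens these are. One fungus living on moss could supply most of the difference. Pulling seedlings leaves moss behind, and absence from unplanted controls would settle nothing, since those also differ in shade and moisture.

I'll divide each taxon's treatment difference in mean share by the guild's difference, look up the leaders' hosts, and refit without them. If the effect vanishes, it belongs to those taxa. If their hosts are other plants, I have no clear evidence of changed pressure on ours.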